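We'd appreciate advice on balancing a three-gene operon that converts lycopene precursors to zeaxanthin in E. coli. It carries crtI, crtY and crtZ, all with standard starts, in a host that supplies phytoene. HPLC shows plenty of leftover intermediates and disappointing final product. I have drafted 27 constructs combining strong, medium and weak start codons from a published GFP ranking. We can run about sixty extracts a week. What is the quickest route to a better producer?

Replace the 27 designs with one pooled library. Each enzyme gene may reorder the GFP ranking and shift its values severalfold, so your grid could miss the levels you need.

After checking each gene's beginning for extra in-frame starts, amplify all three with fully randomized start codons and join them by Golden Gate assembly. Sequence the mixture to confirm balanced bases at all nine positions.

There are 262,144 combinations, but you only need a good one. The chance of sampling one is 1 − (1 − f)^n for n colonies and acceptable fraction f. If f were one in a thousand, 3,000 colonies would give 95%.

Many may be pale. Pick strongly yellow ones for HPLC, since color cannot reliably separate zeaxanthin from beta-carotene. Compare product, intermediates and biomass with your current strain. Accumulating beta-carotene points to limiting CrtZ.

Sequence and rebuild the leaders, including any without canonical starts, and confirm their titers. Claims about enzyme levels will need protein measurements. Pathway evidence is sparse, and full randomization has not been shown to beat smaller pools.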